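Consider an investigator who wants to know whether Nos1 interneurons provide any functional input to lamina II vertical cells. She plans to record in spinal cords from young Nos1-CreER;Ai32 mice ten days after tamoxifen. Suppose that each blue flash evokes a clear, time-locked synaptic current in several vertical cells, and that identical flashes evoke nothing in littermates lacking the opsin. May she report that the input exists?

She may. Soon after tamoxifen, labelled neurons can respond too weakly to fire, so real connections can be missed or their strength underestimated. That matters when a conclusion rests on silent targets or on response size. Her conclusion rests on a clear, opsin-dependent synaptic response, which shows that the light drove enough transmitter release to reveal the pathway. Repeating the experiment three weeks after induction is unnecessary for this claim. She should read the currents in the ordinary way and report functional input from the labelled population to vertical cells.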